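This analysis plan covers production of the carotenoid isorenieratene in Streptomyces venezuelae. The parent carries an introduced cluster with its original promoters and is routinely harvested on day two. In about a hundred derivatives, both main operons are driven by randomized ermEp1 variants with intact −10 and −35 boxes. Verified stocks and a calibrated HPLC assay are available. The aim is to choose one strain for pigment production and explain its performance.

The primary outcome will be titer at each strain's own best harvest time. Constitutive replacements can start production later and sustain it for days longer, so a shared harvest on day two could underrate them.

We will screen at about 90 h, then sample the parent and shortlisted clones in triplicate every 12 h, adding points at 18 and 30 h. Sampling will last at least 96 h and continue until production plateaus. We will record dry biomass and each carotenoid. Onset will be reported as the interval from the last negative to the first positive sample. Evidence for a delay is narrow, so its size will be measured here.

Reporter fusions in the same host and medium, sampled on the same schedule, will distinguish promoter timing from strength. Specific activity will equal (sample activity − promoterless activity) / dry biomass. RNA measurements will confirm expression within the cluster.

Balance will be assessed by comparing paired and single replacements. Selection will rest on pigment, because the strongest pair need not yield the most.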